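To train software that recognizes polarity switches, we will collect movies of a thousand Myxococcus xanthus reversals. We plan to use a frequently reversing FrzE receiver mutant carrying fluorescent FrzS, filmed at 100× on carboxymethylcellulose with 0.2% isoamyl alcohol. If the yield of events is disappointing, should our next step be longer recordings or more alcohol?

This plan stacks two ways of speeding up a switch, releasing its brake and raising its input. Each works alone, but together they can halt it, probably by generating more signal than switching tolerates. The receiver mutation and 0.2% alcohol make just such a pair. Longer movies would mostly record cells that never reverse, and more alcohol would not restart them.

This mutant out-reverses wild type only up to about 0.075%, and nearly stops beyond that, so treat a poor yield as a reason to reduce signaling. Pilot both strains at 0, 0.03, 0.06, 0.075 and 0.15%, and film whichever combination gives the most FrzS-confirmed reversals per tracked minute. To confirm the diagnosis, remove the amplifier FrzZ from the mutant. If excess signal is responsible, moderate reversal rates should come back at the high dose.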